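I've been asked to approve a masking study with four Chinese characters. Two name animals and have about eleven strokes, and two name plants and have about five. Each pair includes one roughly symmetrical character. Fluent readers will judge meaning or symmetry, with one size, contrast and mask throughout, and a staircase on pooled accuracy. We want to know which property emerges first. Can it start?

What gives me pause is that one classification lines up with a difference nobody means to study. If that difference also moves the score, it will be read as the property of interest. Ecologists meet this with merged land cover maps, where a low forest score can mean either little forest or disagreement among sources. A species living in badly mapped country then seems to avoid forest.

My stray variable is stroke count. Suppose the sparse characters disappear more often. A reader who sees nothing could answer "plant" and beat chance without reading anything. Symmetry divides the sparse pair, so it gets no such help, and we'd announce that meaning emerges first. If the dense pair disappears instead, guessing "animal" does the same. I don't know that either happens with this mask.

I won't approve it yet. Equal settings don't make the tasks comparable, and a pooled staircase conceals item differences. I'll request a present/absent pilot, half of it blank, with characters interleaved over delays from chance to ceiling. We'll bootstrap d′ for each character and reader, and compare the middle delays. Where detection differs, we'll alter stroke width or swap characters, retest, and fix those settings for both judgements.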